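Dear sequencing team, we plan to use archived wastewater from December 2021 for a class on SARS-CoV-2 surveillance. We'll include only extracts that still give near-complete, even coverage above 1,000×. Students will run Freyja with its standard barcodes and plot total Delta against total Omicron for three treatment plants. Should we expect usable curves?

Dear colleague, degradation in storage is the obvious concern, but your coverage requirement screens out badly damaged extracts.

Your fit does let fixed references stand for varied populations, which can force unrepresented variation into the estimated shares. To matter, that variation must rival the differences between the groups being reported. It can do so for a parent and child separated by a mutation or two, where one shared mutation moves abundance across the boundary. Such a split calls for fitting haplotypes from the full tree before summing.

Delta and Omicron, however, differ at dozens of sites. A few extra mutations leave a genome far closer to its own group, and barcodes are reasonable for groups this broad and well separated.

Expect usable curves, with Omicron rising wherever your dates span its arrival. Run Freyja as planned, and have the students plot the two totals.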